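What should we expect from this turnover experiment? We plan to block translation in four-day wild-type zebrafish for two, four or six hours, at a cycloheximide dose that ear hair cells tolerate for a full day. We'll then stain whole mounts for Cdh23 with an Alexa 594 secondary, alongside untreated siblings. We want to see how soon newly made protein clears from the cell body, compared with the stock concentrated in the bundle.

Most people would first suspect toxicity, but your exposures are well within what the cells tolerate. My attention goes to the starting point of your decay curve, which is a pool that protein only passes through. Such pools tend to be sparse, and if one begins below the threshold of detection, its disappearance produces no change in the image.

I would therefore expect labelled bundles and dark cell bodies throughout, including in untreated siblings. You might read that flat line as evidence that Cdh23 leaves almost instantly, or that the drug has failed. In fact it would say nothing about clearance.

Normal hair cells contain cell-body Cdh23 that a fluorophore-conjugated secondary can miss even while it displays the bundles nicely. To see it, switch to biotinylated secondary at 1:250 overnight at 4°C, apply avidin-biotin-peroxidase complex for 25 minutes, and develop with fluorescent tyramide at 1:50 for around 20 minutes. Tune this on untreated larvae until the cytoplasm stands clear of no-primary and Cdh23-deficient controls, without letting the reaction plateau.

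The signal should then fade if the pool empties within six hours, though I can't predict whether it will. Tyramide is nonlinear, so don't fit a half-life. Reserve the Alexa stain for bundles, amplify every time point identically for cell bodies, and report when they first become clearly dimmer than controls.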